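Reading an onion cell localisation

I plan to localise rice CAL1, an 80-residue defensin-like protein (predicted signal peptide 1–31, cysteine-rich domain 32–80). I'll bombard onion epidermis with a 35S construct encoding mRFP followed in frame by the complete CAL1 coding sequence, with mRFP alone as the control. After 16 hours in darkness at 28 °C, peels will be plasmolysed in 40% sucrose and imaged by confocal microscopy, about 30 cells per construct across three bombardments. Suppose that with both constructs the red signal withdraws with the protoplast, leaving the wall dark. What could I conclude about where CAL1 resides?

Plasmolysis pulls the protoplast away from the wall, so a secreted protein should leave fluorescence in the wall or the gap beneath it. Because mRFP tolerates the acidic apoplast, a dark wall would suggest that little of the fusion was secreted.

The question is whether this fusion can travel where native CAL1 would. A cleavable signal peptide normally works at the N-terminus, directing the chain into the endoplasmic reticulum as it emerges from the ribosome. Here it sits behind roughly 225 residues of mRFP, where it will probably work poorly, leaving the fusion in the cytoplasm and nucleus like the control. Even if it were recognised internally and cleaved, the upstream mRFP would remain on the cytosolic side while CAL1 left unlabelled. Either way, the red signal would withdraw with the protoplast whether or not CAL1 is normally secreted, and more cells or bombardments would only repeat that result.

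Rebuild the construct as full-length CAL1 followed by mRFP, or insert mRFP just after the signal peptide cleavage site. Include a version lacking the signal peptide and a known secreted mRFP control. Fluorescence remaining outside the protoplast only when the signal peptide is present would support secretion.

From the planned construct, you could conclude only that the mRFP stays with the protoplast. It would not tell you where native CAL1 resides, and the wall would remain a likely destination.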